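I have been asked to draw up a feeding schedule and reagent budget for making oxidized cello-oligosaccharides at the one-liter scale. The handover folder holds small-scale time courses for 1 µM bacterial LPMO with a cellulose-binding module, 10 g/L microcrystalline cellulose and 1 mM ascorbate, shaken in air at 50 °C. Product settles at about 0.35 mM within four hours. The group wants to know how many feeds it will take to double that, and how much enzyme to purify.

Ordinarily I would budget enzyme plus ascorbate for every feed, but that assumes the ascorbate is gone. At about one ascorbate per cleavage, the soluble product accounts for only a third of it. Bound products and side reactions take more, yet the enzyme may well have failed first. If so, extra ascorbate could depress the yield, probably through peroxide damage, and inflate my enzyme budget.

Before costing anything, I need the gain from enzyme alone. I will split a stalled pilot five ways: copper-loaded enzyme, enzyme with ascorbate, ascorbate, cellulose with ascorbate, and no feed, using the original doses. After roughly 20 hours, I will filter, digest with endoglucanase and measure oxidized dimers and trimers chromatographically. Then I will correct for dilution and subtract the unfed value.

If enzyme alone revives production, that becomes my first feed unless including ascorbate does better. I cannot predict the difference, because few enzymes have been examined. Nor can I extrapolate across feeds, since the reductant eventually runs out. I will retest at each plateau and budget from those gains.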